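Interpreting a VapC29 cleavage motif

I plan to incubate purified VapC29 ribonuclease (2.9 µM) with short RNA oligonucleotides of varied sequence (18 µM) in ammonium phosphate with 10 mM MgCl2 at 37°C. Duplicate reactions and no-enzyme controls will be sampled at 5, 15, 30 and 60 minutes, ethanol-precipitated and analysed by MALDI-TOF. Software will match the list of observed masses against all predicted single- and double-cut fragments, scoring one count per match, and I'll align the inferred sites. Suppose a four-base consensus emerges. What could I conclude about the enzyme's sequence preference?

An oligonucleotide entering this reaction meets roughly one enzyme for every six RNA molecules. If it carries a good site, it may be cut before the first sample at five minutes. Its products then remain with abundant enzyme, which can attack poorer sites over the following hour. By the time they are precipitated, the molecules may record several successive cuts, and the informative first products may be dwindling.

The main risk is that the scoring discards what distinguishes these events. A fragment representing half the RNA earns one count, as does a barely detectable one. This would be harmless if secondary cuts were rare and each mass had one explanation, but neither is likely. There are many more poor sites than optimal ones, and the enzyme loading gives them ample opportunity. Moreover, mass reports composition rather than order, so one peak can match several predicted double-cut fragments, each adding sites that may never have been cut. Minor and false assignments could readily outnumber the preferred sites. Because they reflect the composition of the oligonucleotides, they can produce an apparent consensus, which duplicates will reproduce and no-enzyme controls will not expose.

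Ethanol precipitation adds a smaller bias, since the shortest fragments are recovered poorly. Their longer partners will usually still locate a single cut, so this matters less than the scoring.

The four-base consensus would therefore be only a candidate, and could well differ from the sequence VapC29 prefers. The spectra should be reanalysed using the strongest products at the earliest time, favouring unique assignments and complementary fragment pairs, and following loss of each parent. Peak intensity is only semiquantitative, but it helps separate dominant from trace products. If five minutes is already late, less enzyme and earlier quenched samples are needed. Preference would be established by comparing initial cleavage rates of the candidate site and single-base variants.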